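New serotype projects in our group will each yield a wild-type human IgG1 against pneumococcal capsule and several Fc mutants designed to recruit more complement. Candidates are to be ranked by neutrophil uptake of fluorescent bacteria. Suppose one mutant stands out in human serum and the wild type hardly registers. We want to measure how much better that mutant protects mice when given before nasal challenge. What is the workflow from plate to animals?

Select in human serum, check the finalists in recipient-mouse serum, and design the animal work for a wild type that may protect. A parent that hardly registers in dilute human serum can drive uptake in mouse serum and protect mice. This holds for Dob1 in pretreated female BALB/c mice and must be tested for each new antibody.

1. Opsonize fluorescent bacteria with twofold antibody dilutions in 2.5% IgG/IgM-depleted human serum for 20 minutes at 37°C. Add one human neutrophil per ten bacteria, shake for 30 minutes at 37°C, and read by flow cytometry. Confirm in 5% normal serum. This screen can rank the pair correctly even when it exaggerates their separation in mice.
2. Titrate wild type and mutant against the challenge strain in human and recipient-mouse serum, at 2.5% and one higher concentration. Use the same human neutrophils so that the cells do not confound the comparison. This plate costs far less than an underpowered animal experiment.
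3. Include no-antibody, irrelevant-IgG and heat-inactivated controls to reveal background, nonspecific uptake and dependence on heat-labile activity. Compare raw fluorescence, since normalizing each serum separately can hide differences.
4. Plan for a smaller mutant advantage if mouse serum or extra serum narrows the gap. If nothing works in mouse serum, verify its complement activity. Do not drop candidates on that result alone, because mouse serum is not a proven better predictor.
5. Whatever the plate shows, include wild type at the mutant's dose and at three times that dose. Equal dosing can understate a parent that protects about as well at triple the amount. Start with buffer, 100 µg mutant, and 100 or 300 µg wild type, given intraperitoneally 3 hours before challenge. Protection can be less reliable in males, so account for sex.
6. Follow 24-hour bacteremia and 7-day survival. Judge the mutant against both wild-type groups, and report any potency ratio as approximate.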